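A fly geneticist would naturally assume that an activated receptor can only add signal. In the developing wing, however, an overexpressed one can push phosphorylation below normal, probably by monopolising a co-receptor that the resident pathway needs.

Software that grades assembled transcripts by read support holds a similar surprise. A correct sequence can score at the bottom when a longer sequence containing it claims its reads. The mechanisms differ, but each case has two claimants on one supply.

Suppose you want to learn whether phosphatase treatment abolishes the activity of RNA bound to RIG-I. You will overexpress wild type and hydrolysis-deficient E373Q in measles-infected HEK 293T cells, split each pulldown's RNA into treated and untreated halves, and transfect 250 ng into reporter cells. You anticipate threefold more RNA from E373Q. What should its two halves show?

| Role | Wing | Assembly | Pulldown |
|---|---|---|---|
| Supply | Co-receptor | Reads | RIG-I |
| Likely taker | Added receptor | Longer sequence | Host RNA |
| Loser | Native pathway | Contained sequence | Viral RNA |

Without hydrolysis, RIG-I probably remains on abundant host duplexes and misses viral ligands. Both halves would read low, and their similarity could be mistaken for phosphatase resistance.

The table suggests the direction, but the size is a fact about this mutant: its RNA is essentially non-stimulatory, well short of the one-third activity expected from dilution. Predict background in both halves, and ask the phosphatase question with wild-type material. Define background using an irrelevant-protein pulldown and an RNA-binding mutant from infected cells, and interpret treatment only where the untreated half clearly exceeds it.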